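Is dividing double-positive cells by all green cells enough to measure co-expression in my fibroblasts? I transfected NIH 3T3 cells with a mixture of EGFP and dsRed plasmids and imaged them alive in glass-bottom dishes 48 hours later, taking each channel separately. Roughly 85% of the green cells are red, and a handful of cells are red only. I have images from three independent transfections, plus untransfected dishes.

Yes, that ratio is appropriate. High overlap can mislead in immunostained samples, where some rabbit anti-RFP antibodies attach to EGFP and turn green cells red. You imaged living cells by the proteins' own fluorescence, so there is no antibody to cause that error.

Set background thresholds from the untransfected dishes, check bleed-through as you normally would, and calculate the ratio separately for each transfection. Report the mean and spread as the percentage of EGFP-positive cells with detectable dsRed. Your high overlap can be read as ordinary co-transfection.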